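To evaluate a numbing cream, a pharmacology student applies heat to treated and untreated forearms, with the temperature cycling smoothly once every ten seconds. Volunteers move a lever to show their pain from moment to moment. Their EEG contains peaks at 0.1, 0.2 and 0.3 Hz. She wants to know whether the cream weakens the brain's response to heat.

Why could adding the peaks mislead her? Rating can create harmonics. If the cream changes how people work the lever, the sum could change for that reason alone.

What should she compare? She should compare the fundamental only. After filtering out repeating transients identically for both arms, she takes mean log power at 0.1 Hz minus the average of the two adjacent bins.

When could she include the higher peaks? She could if they persist without any rating, using values from those runs. Such runs also test whether rating spares her fundamental, which is not firmly established.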